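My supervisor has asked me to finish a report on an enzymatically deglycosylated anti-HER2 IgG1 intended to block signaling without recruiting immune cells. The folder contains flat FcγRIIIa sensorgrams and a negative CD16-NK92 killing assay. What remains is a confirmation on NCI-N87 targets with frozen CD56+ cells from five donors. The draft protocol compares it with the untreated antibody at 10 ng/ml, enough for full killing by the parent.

I doubt that one dose can support a claim of silence. With primary cells, 10 ng/ml may be just where the deglycosylated curve begins to rise. These effectors are so much more sensitive than NK92 cells that neither earlier negative settles the matter. I should allow for a curve displaced a couple of hundredfold, approaching two-fifths of parental lysis at 1 µg/ml. Those are only guides from trastuzumab on one line, so I need our own curves.

I'll run both antibodies tenfold from 0.0001 to 1,000 ng/ml in every donor, with overnight-rested effectors at 5:1 for three hours. Specific lysis will be 100 × (sample − spontaneous)/(maximum − spontaneous), and I'll subtract the value for effectors and targets without antibody.

I'll fit four-parameter logistics where there are plateaus. Otherwise, I'll quote top-dose lysis and how much more antibody gives equal lysis. Any residual killing calls for CD16 blockade and a purity check, because about 0.5% undigested parent could explain it. My report will specify which concentrations actually matched baseline.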